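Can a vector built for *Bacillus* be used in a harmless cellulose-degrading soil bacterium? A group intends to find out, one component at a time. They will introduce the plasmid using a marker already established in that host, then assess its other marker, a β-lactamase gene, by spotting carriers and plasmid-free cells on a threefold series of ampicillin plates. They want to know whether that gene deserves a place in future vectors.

Each spot shows whether a strain tolerates one dose of one drug. Call the lowest dose that fully inhibits plasmid-free cells L, and the highest that supports carriers H. Selection works from L up to H. A series that spans this interval is guaranteed to land in it only when the ratio between neighbouring doses is no greater than H/L.

Both limits depend on the drug, so failure with one antibiotic does not settle the matter for its relatives. In *Eubacterium limosum*, ampR can offer no usable interval on ampicillin agar, yet it offers about 15–25 µg/ml on carbenicillin. There H/L is roughly 1.7, and threefold steps can pass right over it.

Two changes follow for the soil bacterium, where carbenicillin might likewise succeed. The group should test both drugs, and use closer doses, such as 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Any promising dose needs confirming with matched dilutions of carrier and empty-vector cells, then with PCR-verified fresh transformants beside a no-DNA control. They should drop the gene only if neither drug separates the strains.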